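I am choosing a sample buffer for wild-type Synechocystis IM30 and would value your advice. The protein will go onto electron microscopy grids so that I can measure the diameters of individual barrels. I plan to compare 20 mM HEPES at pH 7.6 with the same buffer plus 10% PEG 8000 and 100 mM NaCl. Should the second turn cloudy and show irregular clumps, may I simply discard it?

Yes, discard it. Clumps in PEG and salt call for a further test when the question is whether IM30 can form condensates. The assembled protein aggregates there, and it makes droplets only after its assembly is disrupted, for example by 3 M urea or by mutation.

You want to measure individual barrels, however. Urea at that concentration would largely dismantle the objects you need to see, and an assembly-defective mutant would not supply them. A buffer that clumps your protein is unsuitable for this purpose, whatever the clumps are made of.

Make the comparison as you intended, using the same protein concentration and incubation time for both buffers. Check each for cloudiness and look at a drop under the light microscope. Take the clear sample forward to a negative-stain grid, and adjust the dilution until the barrels lie far enough apart to be outlined one at a time.

Note in your records that the PEG and salt mixture was rejected for aggregation, and collect your diameter measurements in the plain HEPES buffer.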